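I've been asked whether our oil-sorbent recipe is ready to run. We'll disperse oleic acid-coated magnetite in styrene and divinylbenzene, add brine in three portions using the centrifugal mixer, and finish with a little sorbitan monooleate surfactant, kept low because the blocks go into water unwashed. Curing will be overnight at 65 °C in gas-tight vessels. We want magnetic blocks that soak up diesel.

Styrene evaporating overnight would be the standard objection, but the vessels are sealed. What makes me pause is that a scarce additive must act at a boundary that something else has already covered. Firmly lodged material is hard to displace, so being in the pot needn't mean reaching the place that matters.

My magnetite could armour the droplets before the surfactant arrives. In hydroxyapatite-stabilized acrylate/thiol foams that sequence can leave closed pores, probably through poor penetration of the shells. If mine behave likewise, I'll get handsome blocks that absorb very little, and blame the polymer. That's only a suspicion, given different chemistry and conflicting reports from other groups.

So I'll approve a small trial first. I'll dilute the surfactant in its own mass of reserved monomer and add it just before the last brine portion. I'll emulsify by shaking, since centrifugal mixing may fail with particles. For comparison, the same dose goes in last in one vial and first in another, though going first can prevent a stable emulsion. The full batch waits until electron microscopy shows which order opens windows between pores.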